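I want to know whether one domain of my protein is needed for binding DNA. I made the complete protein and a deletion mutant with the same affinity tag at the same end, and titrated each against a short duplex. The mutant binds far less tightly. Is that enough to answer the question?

Not yet. A tag can block a secondary binding surface that the complete protein can spare but the mutant depends on, which inflates the domain's apparent importance. Remeasure both proteins untagged, or with the tag at the opposite end, on 20, 40 and 60 bp duplexes. Either tagging or length can reverse the answer. Compare KD(mutant)/KD(complete) across conditions, favouring the untagged values. Say that the domain is required only if binding is lost everywhere, and that it contributes if binding just weakens.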